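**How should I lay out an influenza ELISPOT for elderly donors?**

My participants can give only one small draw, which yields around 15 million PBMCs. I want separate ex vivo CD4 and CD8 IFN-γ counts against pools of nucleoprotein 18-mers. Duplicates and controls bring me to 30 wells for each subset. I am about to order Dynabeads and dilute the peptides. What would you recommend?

Build the assay around anti-CD8 beads and keep whatever sticks. Those cells work with the beads attached and no presenting cells added, giving counts close to those of CD4-depleted PBMCs. You get 30 wells per subset, whereas depleting two half-samples gets you 15.

1. Suspend the PBMCs at 6 million/ml in PBS with 2% serum.
2. Mix in five to ten washed beads per expected CD8 cell and rock at 4°C for 20 minutes.
3. Pass the suspension over the magnet twice and pellet the unbound cells for your CD4 wells.
4. Give the bound CD8 cells two washes.
5. Take up each fraction in 3 ml of medium and plate 100 µl per well.
6. Add each peptide to **3.3 µg/ml for CD8** or **0.33 µg/ml for CD4**.
7. Develop after 24 hours and express counts per 500,000 starting PBMCs.

The low dose can miss CD8 responses entirely. For CD4 cells, either the high dose or selection on beads may lower counts about threefold.

Support for those CD4 figures is slim, and sensitivity to weak CD8 responses is uncertain. In a few known responders, titrate both fractions with matched DMSO and compare the bound cells with CD4-depleted PBMCs.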